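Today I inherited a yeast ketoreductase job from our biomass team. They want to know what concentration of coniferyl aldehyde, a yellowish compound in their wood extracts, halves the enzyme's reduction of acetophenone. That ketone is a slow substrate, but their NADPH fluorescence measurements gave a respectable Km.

That Km doesn't validate an inhibition assay. If the aldehyde dims NADPH, enzyme-free blanks may drop faster than the weak inhibited reactions, and no NADPH recalibration will turn those negative rates positive. I'll stop reactions at one time within the linear range, add an internal standard and quantify 1-phenylethanol by GC-MS against authentic product. Fitting percent of solvent control against dose gives the IC50. I'm extrapolating from one steroid enzyme, so I'll also watch fluorescence in those wells to see whether inhibited slopes clearly beat their blanks.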